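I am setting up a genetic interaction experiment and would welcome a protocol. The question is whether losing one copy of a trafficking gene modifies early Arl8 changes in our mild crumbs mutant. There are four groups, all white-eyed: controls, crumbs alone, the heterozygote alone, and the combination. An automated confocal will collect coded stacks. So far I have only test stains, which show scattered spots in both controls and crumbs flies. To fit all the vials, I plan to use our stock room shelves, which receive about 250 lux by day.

The early Arl8 difference in crumbs photoreceptors depends on light and dietary vitamin A, probably because rhodopsin turnover puts the degradative pathway under load. Your shelves may supply about a tenth of the light you need. If crumbs alone looks normal, you will have no phenotype to suppress, however many stacks you collect.

1. Arrange twelve-hour days at 2,100–2,500 lux, with fully dark nights, at 25°C. Measure at every vial position, intermix the groups, and use food containing carotenoids. Do not run the lamps continuously, because controls then develop clusters and the difference disappears.
2. Pilot the lamps with controls. Look for Arl8 rows along the photoreceptors, close to the rhabdomere bases. Scattered spots without rows or clusters suggest underexposure. Many large clusters suggest excess light or interrupted nights. This check matters because the settings rest on one allele in one laboratory, and failure in dim light is inferred.
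3. Pilot all four genotypes with phalloidin. The mild crumbs retina stays intact for ten days on this cycle, but your combination may not. Some other mutants deteriorate within that time at 1,200–2,000 lux despite dark nights. If you see damage, shorten or dim the exposure for every group, and confirm that crumbs alone still differs from controls.
4. Expose the experimental adults for five days, or the duration your pilot supports. Dissect about six hours after lights-on, stain in parallel, and check the rhabdomeres again.
5. Outline longitudinal ommatidia in a channel other than Arl8, using slices at least 1 µm apart. Detect spots at least five standard deviations above the region's mean intensity.
6. Average size and intensity per stack, and divide by that experiment's control mean. Combine stacks from each fly before testing whether the crumbs effect depends on the second gene.
7. Include siblings kept in darkness, in which the crumbs increase should vanish.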